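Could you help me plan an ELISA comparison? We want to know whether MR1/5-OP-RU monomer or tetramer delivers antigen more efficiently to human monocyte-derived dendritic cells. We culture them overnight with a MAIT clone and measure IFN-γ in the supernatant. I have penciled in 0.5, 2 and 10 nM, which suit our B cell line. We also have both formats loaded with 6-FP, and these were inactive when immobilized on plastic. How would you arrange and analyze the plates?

Dendritic cells take up soluble MR1 and can move its ligand onto their own MR1, so your supernatants report on more than direct recognition. MR1/6-FP tetramer that is inactive on plastic can stimulate a clone in these cultures at high doses. Assuming that it stays flat would exaggerate ligand specificity. This rests on a single clone, so establish the onset and size of any rise with yours.

1. Extend your dilutions from 10 nM to well below 0.1 pM. Expect half-maximal activation near 0.2–1 pM of agonist tetramer, several hundredfold below what cell lines need. All three of your doses may saturate.

2. Most importantly, match every dose with the corresponding 6-FP reagent, with dendritic cells and T cells present. Plot these as separate curves. Background comes from cocultures given no reagent.

3. For later work, select a dose that gives clear, submaximal IFN-γ while its 6-FP partner stays at background.

4. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. For a control that rises without leveling off, report only where it leaves background.

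5. Compare formats per ligand by multiplying tetramer concentrations by four, assuming full occupancy. Test shared against separate EC50 values with an extra sum-of-squares F-test. Expect monomer to be roughly four times as potent.

6. If 6-FP rises, retest it immobilized, without dendritic cells, and with anti-MR1 versus isotype antibody. Block across the series, because saturation can hide even the roughly thirtyfold shift expected for 5-OP-RU. Trace agonists, extra surface MR1 and innate activation by contaminants are all untested explanations.

7. Verify transfer with MR1-knockout presenting cells. The 5-OP-RU response should vanish, return with wild-type MR1, and stay absent with a mutant that cannot present it. Calling 6-FP an agonist would require separate controls.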